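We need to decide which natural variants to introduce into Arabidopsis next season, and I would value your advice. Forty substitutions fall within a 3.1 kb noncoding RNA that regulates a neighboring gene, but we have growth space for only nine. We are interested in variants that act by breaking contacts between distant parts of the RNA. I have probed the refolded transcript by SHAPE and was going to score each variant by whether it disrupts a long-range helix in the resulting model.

Broaden the helix list before scoring any variants. As it stands, a substitution could score as harmless because its pairing forms only briefly, or only with nuclear proteins. SHAPE restraints favor whatever predominates after refolding, and that preference can survive extensive sampling and modest retuning.

First, calculate full-length structural ensembles with and without the reactivities, permitting pairs at any distance.

Second, separate the long-range helices into shared, SHAPE-only and thermodynamics-only sets, and map your substitutions onto them. Choose roughly three disruptive variants per set, preferring the most probable helices within each. Do not average probabilities between runs. Above all, do not downgrade a thermodynamics-only site for being reactive or belonging to a local hairpin.

Third, follow up variants that affect regulation by making a partner-strand change and the double that restores pairing. As fractions of wild-type activity, the double should clearly exceed each single and their product.

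The equal allocation is untested and the hit rate unknown, so that follow-up matters. Record variants outside both sets of predictions as unresolved.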